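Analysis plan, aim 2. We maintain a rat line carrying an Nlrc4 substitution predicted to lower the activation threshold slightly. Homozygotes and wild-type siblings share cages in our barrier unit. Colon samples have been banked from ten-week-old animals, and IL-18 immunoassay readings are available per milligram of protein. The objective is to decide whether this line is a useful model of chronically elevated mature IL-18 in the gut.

The banked samples cannot exclude an effect, since commensals may induce enough IL-18 in all siblings to conceal it. We will therefore rederive the line germ-free and assay both genotypes alongside matched barrier animals. Without microbes, wild-type IL-18 should nearly disappear, whereas mutation-driven production can persist. Masking will be tested as the genotype-by-housing interaction: (mutant − wild type, germ-free) − (mutant − wild type, barrier). Claiming increased maturation will also require a stronger cleaved band on blots. Because this rationale rests on limited mouse evidence, we will first verify that wild-type rat IL-18 falls.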